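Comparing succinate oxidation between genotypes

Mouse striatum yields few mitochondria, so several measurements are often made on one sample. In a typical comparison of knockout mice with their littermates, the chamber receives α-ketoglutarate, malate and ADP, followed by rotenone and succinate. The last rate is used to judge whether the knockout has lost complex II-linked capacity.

For this comparison, begin with 10 mM glutamate and 2 mM malate, and reserve α-ketoglutarate for separate runs. Rotenone does not cancel earlier additions. In brain mitochondria, α-ketoglutarate can depress the subsequent succinate rate by well over a third, concealing a deficit of around a fifth. The probable inhibitor is oxaloacetate, which α-ketoglutarate promotes and glutamate removes by transamination. As the evidence is limited, check the effect by running each preparation both ways. Claim similar capacity only if the genotypes also agree with glutamate present.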